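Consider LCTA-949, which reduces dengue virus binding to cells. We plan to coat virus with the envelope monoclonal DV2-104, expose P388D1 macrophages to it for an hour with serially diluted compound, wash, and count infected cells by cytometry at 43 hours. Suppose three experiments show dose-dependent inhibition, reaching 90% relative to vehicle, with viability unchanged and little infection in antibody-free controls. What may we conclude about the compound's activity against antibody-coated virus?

The natural reading is that LCTA-949 inhibits infection by antibody-coated dengue virus. Because little infection occurs without antibody, nearly all the infection we count depends on the coating, presumably through uptake by Fc receptors. A 90% reduction therefore cannot come from blocking only a small background of ordinary infection, and unchanged viability argues against our simply losing the host cells.

We have used just one monoclonal, so we might ask whether the effect is peculiar to DV2-104. For that to be so, the compound would have to act on something particular to this antibody, for example by displacing it from its epitope. We have no reason to expect that. LCTA-949 already interferes with virus binding when no antibody is present, so its activity does not depend on DV2-104, and enhancing antibodies against different epitopes share the same basic route of Fc-mediated uptake. Another antibody or coating density might shift the concentration needed, but that would be a difference in potency, and it would take a special coincidence for the whole effect to belong to this one reagent.

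We may therefore conclude that LCTA-949 inhibits antibody-dependent dengue infection of P388D1 macrophages in a dose-dependent manner, by up to 90%, without detectable toxicity. Since the compound was present only for the first hour, the result fits an action at an early step such as attachment or entry. Coating the virus with antibody has not allowed it to escape the compound.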